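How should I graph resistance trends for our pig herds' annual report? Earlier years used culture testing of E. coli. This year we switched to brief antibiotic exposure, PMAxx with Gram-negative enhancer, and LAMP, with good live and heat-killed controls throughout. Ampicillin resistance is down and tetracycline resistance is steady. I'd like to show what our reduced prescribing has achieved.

Hold the graph, because your new assay could have created that decline. Enhancer can make resistant E. coli read negative after ampicillin, which controls lacking the drug cannot detect.

Test known resistant and susceptible strains with and without each antibiotic, comparing undyed, dye-only and dye-plus-enhancer portions. Choose, per drug, the condition that keeps exposed resistant cells near the live signal and turns susceptible ones negative. Limited evidence favors dropping enhancer for ampicillin and retaining it for tetracycline. Retest this year's ampicillin negatives alongside both exposed strains, confirm by broth microdilution, and then plot.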